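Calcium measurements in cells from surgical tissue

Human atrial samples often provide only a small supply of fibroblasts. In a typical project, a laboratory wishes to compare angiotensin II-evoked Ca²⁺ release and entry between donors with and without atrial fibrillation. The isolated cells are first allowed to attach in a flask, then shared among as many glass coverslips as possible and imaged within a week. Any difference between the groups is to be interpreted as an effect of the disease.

A fibroblast's Ca²⁺ trace can reflect how closely its neighbors grew. Adult mouse cardiac fibroblasts kept sparse on glass acquire myofibroblast features within about five days, while release declines and entry may become unmeasurable. If human cells behave similarly, dividing a poor yield thinly could create an apparent disease effect.

Scarce cells can still be grown densely, since local density equals attached cells divided by wetted area. Set a 10 µL droplet containing 10,000 pre-plated cells on a dry coverslip. At 5 mm across, it covers about 20 mm² and supplies about 500 cells/mm². Allow one to two hours for attachment under humid conditions, then add 1–2 mL of medium gently. Record away from the thin margin, and hold density and culture age constant across donors.

The working minimum of about 300 cells/mm² has only narrow support in mice and cannot be assumed for humans. Before comparing donors, plate one preparation at several densities and assess release, entry, and α-smooth muscle actin. Close packing is no guarantee, because TGF-β weakens responses even in dense cultures.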